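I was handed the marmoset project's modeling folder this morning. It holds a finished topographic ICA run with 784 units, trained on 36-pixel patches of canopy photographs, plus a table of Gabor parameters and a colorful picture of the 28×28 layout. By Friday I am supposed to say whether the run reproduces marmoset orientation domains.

That picture treats the layout as cortex, which requires smooth retinotopy all the way across. This model only manages it locally, so differently colored islands could all be looking at one place. I need to take the fitted centers from the table and plot orientation there, unsmoothed. Then I'll test whether each orientation class bunches more than random points do, and more than it does with orientations shuffled among the centers. I expect confetti. If I get it, and the test can detect planted domains, my answer on Friday is no.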